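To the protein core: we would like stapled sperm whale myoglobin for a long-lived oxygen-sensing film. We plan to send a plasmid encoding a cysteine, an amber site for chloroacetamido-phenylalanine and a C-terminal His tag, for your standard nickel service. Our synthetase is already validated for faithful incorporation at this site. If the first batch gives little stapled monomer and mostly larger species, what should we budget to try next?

Thank you for the details. Misincorporation would be many people's first suspect, but your validation makes it an unlikely one.

Before paying for a redesign, consider that a standard service assumes the product stays chemically unchanged while we isolate it. A molecule built to form a covalent bond may not, and a disappointing batch can then reflect the production route as much as the design.

For myoglobin with your electrophile, His tagging and nickel purification can produce dimers and oligomers at otherwise good sites. The evidence is qualitative and the cause unknown. Moving the staple while keeping that route could cost you several constructs and reproduce the same problem in each.

Please budget for one mutagenesis, placing a TAA stop before the tag, and a retest of the same site. Better still, send that version first. We would lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, elute from SP Sepharose with a gradient to 500 mM NaCl, and screen the fractions for truncated protein. After an overnight incubation near pH 8.5, we would check the monomer fraction and look for the 36 Da loss that marks stapling. Hold off on new positions until those results are in.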